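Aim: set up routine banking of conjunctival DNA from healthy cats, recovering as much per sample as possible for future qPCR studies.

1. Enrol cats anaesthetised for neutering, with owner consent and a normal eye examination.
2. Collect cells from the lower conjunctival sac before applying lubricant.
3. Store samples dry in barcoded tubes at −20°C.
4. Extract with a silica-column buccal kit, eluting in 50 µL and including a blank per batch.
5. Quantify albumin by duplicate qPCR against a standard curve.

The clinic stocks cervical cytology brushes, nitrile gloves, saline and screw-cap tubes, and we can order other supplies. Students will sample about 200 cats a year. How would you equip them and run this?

With so few cells available from a healthy conjunctiva, yield depends on both what the collector picks up and what it gives back.

The cervical brushes would scrape off cells effectively, but they are large and stiff for a young cat's conjunctival sac. Students would risk touching the cornea or sampling too timidly, and open bristles hold little of the tear film containing shed cells. Wound cotton absorbs that fluid but traps cells in its core. A small nylon flocked swab holds material near its surface and releases it readily. It may dislodge fewer cells than a firmly used brush, but I expect better contact in student hands.

The next losses come in the tube. Dried cells stick to the tip and walls, so a saline rinse followed by pelleting could abandon both adherent cells and DNA released by freezing. Even after direct lysis, a discarded wet swab carries away lysate, perhaps a tenth or more as a rough estimate. Albumin qPCR would simply report this as a poor sample.

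Other concerns seem smaller. Dry storage at −20°C should preserve short qPCR targets, and sampling before lubrication avoids coating the collector. Fluorescein could interfere if used in the examination, but the column should remove most of it. Eluting in 50 µL leaves some DNA behind, yet gives a useful concentration. A feline-specific albumin assay should ignore the students' DNA.

I would keep your workflow with two additions. First, order sterile small-tip flocked swabs with breakpoints, and have gloved students roll one dry along the lower sac for about five turns, avoiding the cornea, then snap it into the barcoded tube and freeze it promptly. Second, perform proteinase K lysis in that same tube and drain the swab through a spin basket, loading all the lysate. I am confident about recovering the lysate, and moderately sure about the swab choice.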